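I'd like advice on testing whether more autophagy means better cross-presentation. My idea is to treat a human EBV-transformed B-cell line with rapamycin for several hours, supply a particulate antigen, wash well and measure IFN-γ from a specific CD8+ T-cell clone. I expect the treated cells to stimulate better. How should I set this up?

Plan for IFN-γ to go down. With papaya mosaic virus-like particles and a gp100 clone, rapamycin-treated EBV-transformed B cells and T2 cells elicit less despite extensive washing. Minimal peptide responses fall too, probably through general suppression, while early viability, uptake and surface MHC-I look normal. With another antigen, treat this as a risk to check, since drug versus vehicle alone cannot isolate processing.

1. Pilot rapamycin against vehicle using subsaturating minimal peptide and your normal wash. A steady response makes general suppression unlikely in your conditions.
2. Titrate peptide and particles to similar responses below the plateau, where a loss will be visible.
3. Put both antigens side by side at every drug dose, and measure particle uptake. This pairing matters most: it reveals suppression, although it won't remove it.
4. Calculate drug divided by vehicle separately for each antigen, and compare those ratios directly.

Follow up processing only if the ratios differ in a way that uptake doesn't explain.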